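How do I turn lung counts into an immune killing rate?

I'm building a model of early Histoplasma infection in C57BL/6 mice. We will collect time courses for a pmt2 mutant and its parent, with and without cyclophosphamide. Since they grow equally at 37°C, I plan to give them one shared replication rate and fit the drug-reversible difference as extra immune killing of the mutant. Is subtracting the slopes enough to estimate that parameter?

Subtracting slopes gives a difference in net growth, and your shared replication rate would force all of it into killing. That assumption is unsafe. The pmt2 mutant scarcely grows on agar at 38°C, which mice approach nightly, while cyclophosphamide makes them about 1°C cooler. Your killing parameter would probably be absorbing growth lost to heat, although the drug's removal of overlapping defenses could also explain the rescue.

Measure replication separately for parent, mutant and complemented strains at 36, 37 and 38°C in at least three independent runs, verifying the medium's temperature. Express mutant rates relative to the parent's. Include agar spots, since broth may understate the defect. Then record core temperature through day and night in both treatment groups, and let each strain's modeled replication depend on those readings. Carrying culture rates over to the lung is an assumption, so state it.

To separate the causes experimentally, try a drug-treated group warmed to control temperatures and see whether rescue remains. With the design you have now, report a difference in net growth and don't label it immune killing.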